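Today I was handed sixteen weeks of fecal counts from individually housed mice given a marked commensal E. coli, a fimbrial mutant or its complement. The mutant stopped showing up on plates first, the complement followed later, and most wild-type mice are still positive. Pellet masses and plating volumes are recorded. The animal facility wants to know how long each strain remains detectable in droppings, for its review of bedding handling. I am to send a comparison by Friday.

Fecal cultures measure what an animal sheds. That becomes a problem when I use them to claim that a strain has left the gut, or that complementation failed to restore carriage, because bacteria can remain inside through weeks of negative pellets. Those claims need separate gut segments plated at necropsy. The facility, however, is asking about detection in droppings. Shedding is the outcome itself, so the counts I have are the right measurement and necropsy is unnecessary.

First, I will convert each count to CFU/g by multiplying colonies by the dilution factor and suspension volume, then dividing by the product of plated volume and pellet mass. Putting one colony into the same formula gives each sample's detection limit. I will flag very small pellets, since their negatives are less informative.

Second, I will fix one rule for all groups. Detectable shedding ends between a mouse's last positive sample and the next sample, provided the remaining ones are all negative. A blank week followed by growth does not count as the end. Mice still positive at week sixteen get recorded as shedding for at least sixteen weeks, and I will mark endings supported by only one final negative as uncertain.

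Third, I will plot each mouse's counts and the fraction positive per strain each week. I will compare durations with time-to-event curves, treating the mice still shedding as censored and noting that the sampling interval limits the precision.

Fourth, I will compare the complement with both other strains. If its duration falls between them, I will describe that as partial restoration of shedding duration, with the uncertainty shown.

Friday's report will give the duration of detectable shedding for each strain, the amounts shed and the detection limits. I can write it from the spreadsheet as it stands.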